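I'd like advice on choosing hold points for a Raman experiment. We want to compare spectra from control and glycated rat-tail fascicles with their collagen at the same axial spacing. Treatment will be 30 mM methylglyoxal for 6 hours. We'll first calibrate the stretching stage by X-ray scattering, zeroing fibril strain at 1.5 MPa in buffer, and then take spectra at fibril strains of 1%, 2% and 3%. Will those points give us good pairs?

Your zero will fall at a different spacing in each group. Six hours of that treatment leaves rat-tail fibrils with a period roughly 1 nm shorter at 1.5 MPa. Pairs matched on strain would stay about 1 nm apart, a large mismatch when control periods lengthen just 2–3 nm before yield.

Use the first calibration frames to compare the starting period, D₀, in the two groups, keeping hydration and pre-stress identical. Then choose targets in nanometres that both groups reach before yielding, and convert each one separately: required strain = (target D − D₀)/D₀. If controls were to start at 67.5 nm and treated fibrils at 66.5 nm, a 68 nm target would need about 0.7% and 2.3%, respectively. Calibrate with the same hold time that you will use for the spectra.

Record load too, since pairing by spacing won't pair by stress. Around 68 nm, expect the treated fascicles to carry about twice as much once relaxed.

Set your hold points by absolute D, and label every spectrum with its period, strain and stress.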